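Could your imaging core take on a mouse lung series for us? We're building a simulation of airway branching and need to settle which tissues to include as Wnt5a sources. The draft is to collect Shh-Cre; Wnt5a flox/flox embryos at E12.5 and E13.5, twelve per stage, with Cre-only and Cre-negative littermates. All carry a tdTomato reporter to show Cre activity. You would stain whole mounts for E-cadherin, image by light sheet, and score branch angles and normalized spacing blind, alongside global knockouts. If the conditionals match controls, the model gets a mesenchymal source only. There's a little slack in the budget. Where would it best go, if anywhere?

The usual Shh-Cre allele replaces one copy of Shh, which itself influences lung branching, but the Cre-only littermates account for that and for Cre toxicity. Fixation, clearing and mounting can shrink or distort a lung, though all genotypes share that handling, spacing is normalized, and scoring is blind. The global knockouts will show whether these measurements can detect a Wnt5a phenotype at all.

The tdTomato gives me more pause. It marks cells in which Cre has recombined the reporter locus, and in doing so it makes the epithelium look convincingly deleted. Yet Wnt5a is a separate locus with its own accessibility and loxP spacing. A sensitive reporter lights up after one recombination event, whereas the knockout needs two at a potentially harder target. Uniformly red epithelium could therefore still contain cells making Wnt5a, and because the protein is secreted, those cells could supply their deleted neighbors.

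Shh-Cre acts early in the foregut endoderm, which makes late deletion less worrying, but early expression doesn't establish completeness at this allele. E-cadherin staining only outlines the tree, and the global knockouts never depended on Cre. Nothing in the draft would distinguish a dispensable epithelial source from one that was incompletely removed, and a match to controls is exactly the result that would take that source out of the model. More embryos would only measure the same ambiguity more precisely, while a mesenchymal Cre cross would cost far more than a little slack.

We can take the series, and I would spend the spare money on measuring deletion directly. I would keep a few additional E12.5 conditional and Cre-only lungs unfixed, sort the tdTomato-positive epithelium, and run quantitative RT-PCR within the floxed exon. Sorting matters because mesenchymal Wnt5a would swamp a whole-lung measurement. If intact transcript is essentially gone and branching matches controls, a mesenchyme-only source is a reasonable simplification for these stages. If substantial transcript remains, I would leave the epithelial source in the model as unresolved and repeat with a flox/null cross before dropping it.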